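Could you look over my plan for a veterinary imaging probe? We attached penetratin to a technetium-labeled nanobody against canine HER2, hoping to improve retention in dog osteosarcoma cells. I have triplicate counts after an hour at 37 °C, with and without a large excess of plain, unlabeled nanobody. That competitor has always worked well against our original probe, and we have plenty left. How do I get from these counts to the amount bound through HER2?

You need two more conditions first. Even plain nanobody can reduce a penetratin conjugate's binding to cells lacking the receptor, so your present difference is not even a safe minimum.

Test HER2-negative cells, ideally your own line knocked out, with and without competitor alongside the positive cells. Match cell amounts, concentrations, time and temperature. Using percentages of added activity, subtract the drop on negative cells from the drop on positive cells.

This correction is unvalidated, so check that both lines fall to similar levels. Until you have those controls, call your result "blockable binding."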